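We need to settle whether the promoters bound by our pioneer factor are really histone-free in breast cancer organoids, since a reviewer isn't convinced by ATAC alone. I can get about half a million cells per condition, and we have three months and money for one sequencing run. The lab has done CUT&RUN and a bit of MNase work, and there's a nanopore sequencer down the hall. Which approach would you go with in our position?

I'd do cross-linked, sonicated H3 ChIP-seq, backed by CUT&RUN for your factor in the same run. ChIP tests for histones directly, whereas ATAC and nanopore footprinting report accessibility, and H3 CUT&RUN is itself biased by it.

Per condition, allow about 150,000 cells for each of two ChIP replicates, ideally from separate cultures, leaving the rest for CUT&RUN and IgG. Remove the Matrigel, fix in 1% formaldehyde for 10 minutes, shear to 150 to 250 bp and keep 5% as input. Use a pan-H3 C-terminal antibody and aim for 50 million read pairs per ChIP and input, and 10 million per CUT&RUN. Spend the first month optimizing on a cell line, and check depleted and occupied loci by qPCR before sequencing.

Plot H3 over input around the bound motifs, comparing with expression-matched unbound promoters. A deep trough, together with factor CUT&RUN fragments mostly under 120 bp, makes a good case. Fragments around 150 bp suggest a nucleosome, either under the factor or beside it, so check their position. I'd write "histone-depleted", since no population assay proves absence.

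If shearing gives too little resolution, use H3 ChIP after light and heavy MNase, as heavy digestion alone can destroy fragile nucleosomes. Even light digestion can cut them internally, so profile that digest's fragments under 140 bp separately, scaled to their own total, and look for a promoter peak that fades with heavy digestion. This is less established in human cells than in flies and yeast. Nanopore footprinting is the better choice if the reviewer wants the fraction of open molecules, but it needs target enrichment and your DNA would be tight.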